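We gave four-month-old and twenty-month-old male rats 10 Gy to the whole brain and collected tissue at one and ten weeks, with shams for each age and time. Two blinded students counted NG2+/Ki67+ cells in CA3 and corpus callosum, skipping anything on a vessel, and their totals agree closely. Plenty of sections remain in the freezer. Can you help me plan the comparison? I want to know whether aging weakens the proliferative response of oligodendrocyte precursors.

Before comparing ages, recount with Ki67, NG2 and Iba1 labeled together. Your students may both be including microglia, which can be NG2+ and usually retain their processes during division. Skipping vessels only removes pericytes. In young adults, expect roughly eight times as many dividing microglia at one week, so an apparent age effect could be partly microglial.

Follow each Ki67+ nucleus through confocal planes about 0.5 µm apart, checking which markers enclose it. Record Iba1+ cells as microglia or macrophages even when NG2 is bright. Only nonvascular NG2+/Iba1− cells qualify as presumptive precursors. On extra sections labeled for NG2, Iba1 and PDGFRα, confirm that nearly all such cells carry PDGFRα.

Calculate the Iba1+ share of NG2+/Ki67+ cells, c, separately for every group and region, then use:

Corrected fold change = pooled fold change × (1 − c_irradiated)/(1 − c_sham).

CA3 is probably more vulnerable because dividing precursors are much scarcer in gray matter. Tabulate both dividing populations per cubic millimeter by age, region and time, and test your age effect on the Iba1− counts.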